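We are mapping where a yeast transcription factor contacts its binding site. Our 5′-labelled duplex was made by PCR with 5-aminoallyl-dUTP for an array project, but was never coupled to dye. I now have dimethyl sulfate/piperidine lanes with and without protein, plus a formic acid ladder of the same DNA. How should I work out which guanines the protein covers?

Include the labelled strand's aminoallyl-dU positions (X) when naming bands, because X is cleaved in both reactions. Fit the ladder to A+G+X and the dimethyl sulfate lanes to G+X, starting from a recognisable cluster and using the sequence to tell G from X. Expecting thymine's usual gaps would shift your numbering further at every X and misplace the contacts. Compare normalised intensities with and without protein only at guanines. Evidence for this cleavage is limited, so check it in your duplex against a dTTP-made product, which should lack those bands.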